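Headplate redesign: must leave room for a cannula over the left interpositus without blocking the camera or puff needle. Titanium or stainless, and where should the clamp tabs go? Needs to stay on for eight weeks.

I'd use grade 5 titanium, about 1 mm thick, assuming this is for mice. It weighs a little over half as much as stainless and is well tolerated for eight weeks, and you should be able to keep the plate around 1 g or less. Choose 316L stainless if cost or turnaround matters more, or if you need extra stiffness from a thin plate.

Put the body over bregma and the parietal bones, with an open notch at the left rear. Run two tabs sideways, roughly midway between bregma and lambda, each about 3 mm wide with 5 mm of gripping length. Sweep the left one backward and upward so its clamp stays behind and above the eye. If that still crowds the camera or needle, use a right tab plus a rear tab offset to the right. A single tab gives the most room, but flexes more and puts more leverage on the cement.

For anterior interpositus, plan around 6.0 to 6.3 mm behind bregma and 1.6 to 1.9 mm left, and confirm with dye in your strain. Leave about 1 mm around the pedestal, plus room to turn the dust cap and insert the injector while the mouse is clamped.

Lasting eight weeks depends mostly on the bond. Remove the periosteum, dry and lightly score the skull, roughen and degrease the plate, and use an adhesive cement such as Metabond. A few holes through the plate let the cement lock in, and two small skull screws away from the cannula track add insurance. Set the guide in the same surgery if you can, keep cement off the tabs, and allow a week before head fixation.

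Before ordering metal, print a plastic version and try it on a spare skull in the rig, with the injector, puff needle and lighting in place. Check the live camera image, since the clamp jaws and their shadows often obstruct more than the plate does.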